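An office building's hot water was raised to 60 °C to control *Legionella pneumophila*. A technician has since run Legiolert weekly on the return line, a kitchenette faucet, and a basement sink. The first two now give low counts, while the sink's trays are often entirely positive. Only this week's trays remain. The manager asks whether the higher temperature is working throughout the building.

Question 1. If the return line's positives prove real, can the sink's be trusted?

They cannot. Another bacterium giving the same signal could occupy the sink alone and repeatedly saturate its trays. Dilutions and controls would not identify it.

Question 2. What must happen before the trays are thrown away?

The technician should randomly select positive wells of both sizes from every tray for species-specific PCR, using BSL-2 containment. If all n confirm, she reports the most probable number (MPN) with n. The true-positive fraction then has a one-sided 95% lower limit of 0.05^(1/n), about 74% with ten wells.

Question 3. Suppose some sink wells fail. What can she tell the manager?

She must test the remaining positives and recalculate from confirmed large and small wells, or report that tray as unquantifiable. Multiplying by the share confirmed is invalid because MPN is nonlinear. Failed wells establish neither absence nor successful heating. She should label earlier readings presumptive, resample with plates and bulk-water qPCR alongside, and assess the heating from confirmed results.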